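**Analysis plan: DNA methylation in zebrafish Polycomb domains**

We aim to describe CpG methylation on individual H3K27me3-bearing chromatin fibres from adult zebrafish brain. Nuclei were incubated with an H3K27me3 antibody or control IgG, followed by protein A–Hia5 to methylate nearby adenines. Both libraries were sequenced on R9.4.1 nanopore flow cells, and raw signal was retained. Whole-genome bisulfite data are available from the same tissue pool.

**Software choice.** Each mark will be called independently. Megalodon's all-context model will not supply CpG calls, because it distinguishes methylated from unmethylated CpGs poorly where 6mA perturbs the signal, as it will in our target domains. The hidden Markov model callers Nanopolish and nanoHiMe lose little accuracy there.

**CpG methylation.** After Guppy high-accuracy basecalling and minimap2 alignment, reads will be indexed and called with Nanopolish. Methylation will be reported as M/(M + U), where M counts log-likelihood ratios ≥ 1.5 and U counts those ≤ −1.5. Tightly clustered CpGs will share a call.

**Antibody label.** We will score approximately 50-bp windows for 6mA with nanoHiMe. Starting at a log-likelihood ratio of 32, we will vary the cutoff to balance sensitivity against antibody-to-IgG enrichment within peaks. Read identifiers and coordinates will link the two marks.

**Validation.** Support for this choice is limited and does not come from fish. We will therefore report correlation and mean signed difference against bisulfite values, both within H3K27me3 domains and outside them, without assuming a direction of error.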